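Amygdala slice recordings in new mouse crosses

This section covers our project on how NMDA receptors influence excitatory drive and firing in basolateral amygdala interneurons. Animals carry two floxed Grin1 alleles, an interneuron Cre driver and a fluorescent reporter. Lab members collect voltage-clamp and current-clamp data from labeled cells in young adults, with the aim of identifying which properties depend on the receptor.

1. **Pilot each driver.** The same allele can behave very differently. Among hippocampal neurogliaform cells, Nkx2.1-Cre leaves almost no NMDA current, whereas Htr3A-Cre abolishes it in about a quarter and leaves half within the control range. Those loosely established figures may not hold in amygdala, and older animals do not guarantee better loss.

2. **Obtain a ratio from every voltage-clamped cell.** Under GABA receptor blockade, measure the AMPA peak at −70 mV. Block AMPA receptors and measure the NMDA peak at +50 mV without changing the stimulus. Calculate NMDA/AMPA, since fluorescence only proves that the reporter recombined. Inspect absolute currents too, because larger AMPA responses also lower the ratio.

3. **Separate cells at the lowest ratio in age- and lineage-matched controls.** If half escape, pooling roughly halves the effect. Skip this when loss is uniform.

4. **Keep escapers and record unlabeled cells of the same type.** They share the affected cells' circuit, so a shift in all groups suggests a network effect.

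5. **Validate a proxy for current clamp.** Check spontaneous event rate against the ratio in cells with both measurements. Never test that rate after selecting on it, because the result would be circular.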